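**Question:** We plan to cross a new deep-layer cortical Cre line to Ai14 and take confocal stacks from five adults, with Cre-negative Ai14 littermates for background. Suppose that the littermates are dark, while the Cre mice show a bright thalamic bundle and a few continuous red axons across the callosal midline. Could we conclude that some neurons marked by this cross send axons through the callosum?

**Best answer:** One labeling strength is serving for both a major and a minor pathway, an arrangement in which the weaker signal can vanish. Pharmacologists see something comparable when a normally effective dose of CX-5461 leaves glutamine-starved cells unresponsive, for reasons still unknown, although they respond to more. With Ai14, a real callosal projection can go unseen beside an obvious thalamic one, probably because its fibers are faint.

That error needs a blank to misinterpret, and your supposed result has axons visibly crossing. Poor sensitivity cannot create them, and the littermates account for background. So yes, you could report that some marked neurons have callosal axons. Show the stacks beside the controls, with no further tracing needed for that statement.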